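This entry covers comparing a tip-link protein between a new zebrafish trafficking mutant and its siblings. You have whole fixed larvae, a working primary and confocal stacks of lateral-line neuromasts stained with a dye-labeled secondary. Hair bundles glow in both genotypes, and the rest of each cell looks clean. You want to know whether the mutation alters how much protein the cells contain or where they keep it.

A protein that is concentrated at its destination can be too sparse in transit for a conjugated secondary to detect, even in wild type. Those clean cell bodies could therefore hide the main phenotype, while weakened transport still labels the bundles. Amplify before concluding that nothing changed.

1. After the primary, wash five times for 30 minutes in PBS with 0.01% Tween-20, because stray antibody gets amplified too.
2. Postfix in 4% paraformaldehyde for 20 minutes to secure bound antibody. Rinse and reblock.
3. Add biotinylated secondary against the primary's host (1:250) overnight at 4°C to provide avidin-binding sites. Repeat the long washes.
4. Premix avidin and biotinylated peroxidase (Vectastain Elite ABC), each 1:100, for 20 minutes. Use azide-free block, since azide inhibits peroxidase. Apply for 25 minutes.
5. Remove free complex with at least four 5-minute washes.
6. Develop for 20 minutes in fluorescent tyramide, 1:50 in prewarmed amplification buffer. Each enzyme deposits many fluorophores, making sparse protein visible.
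7. Stop development with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, and wash repeatedly in it.
8. Mount in antifade and take roughly 0.8 µm confocal sections through entire cells so that no compartment is missed.

Run wild type first, tuning antibody dilution and development until cell bodies clearly exceed background without plateauing. Then treat every genotype identically. Score bundles separately in parallel larvae stained with a conjugated secondary.

Background also rises, so require cytoplasmic signal to drop in target-deficient larvae. Omit the primary to expose secondary binding and endogenous biotin or peroxidase. Before amplifying another target, inactivate the first peroxidase and block avidin and biotin.

Report only relative differences, since tyramide is nonlinear, and do not expect sharp puncta. Support for this approach is narrow and qualitative, so compare both stains for each new protein.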